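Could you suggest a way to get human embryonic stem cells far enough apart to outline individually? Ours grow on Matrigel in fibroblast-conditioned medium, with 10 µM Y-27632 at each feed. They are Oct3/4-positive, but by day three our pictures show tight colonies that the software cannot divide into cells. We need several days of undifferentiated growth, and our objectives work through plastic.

Most people would first seed fewer cells, but on Matrigel at this dose their descendants still form colonies. Change the surface. Plate trypsinized cells at 10,000/cm² on untreated polystyrene, keeping both conditioned medium and continuous 10 µM Y-27632. Blocking ROCK loosens junctions maintained by myosin II and, in this medium, permits attachment without coating. Do not substitute mTeSR, because attachment will fail. Expect mostly separate, self-renewing cells on days 2–3. Only one laboratory's work supports this, so confirm spacing, Oct3/4 and Nanog in a pilot dish.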